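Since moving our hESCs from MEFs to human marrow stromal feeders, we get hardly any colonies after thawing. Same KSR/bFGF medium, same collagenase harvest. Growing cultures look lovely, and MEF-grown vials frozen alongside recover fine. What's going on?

My best bet is that your MEF protocol doesn't suit mesenchymal feeders, where collagenase clumps can thaw poorly and added bFGF can suppress recovery.

- Grow some wells without bFGF for several passages, then freeze matched wells as Accutase single cells and clumps. Thaw with and without bFGF, counting undifferentiated colonies around day 12. I'd expect single cells without bFGF to win, though that's uncertain on marrow feeders.
- Marrow stroma makes a tough, matrix-rich sheet, so collagenase may give you feeder-wrapped clumps. Inspect a harvest, and if so, try hand-cut pieces of 100 to 200 cells.
- The new feeders may support established colonies but not freshly thawed cells. Use early-passage feeders plated the day before.

Also split one vial of each kind across both feeder types, keeping bFGF on MEFs. Failure that follows the vial implicates the frozen material, while failure that follows the plate implicates the receiving conditions.

Either way, add 10 µM Y-27632 for an hour before harvest and 24 hours after thawing, and plate densely. Keep cultures going until a test thaw passes, including karyotype, since single-cell handling can select abnormal clones. Failing that, bank after two passages on MEFs, if mouse exposure is acceptable.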